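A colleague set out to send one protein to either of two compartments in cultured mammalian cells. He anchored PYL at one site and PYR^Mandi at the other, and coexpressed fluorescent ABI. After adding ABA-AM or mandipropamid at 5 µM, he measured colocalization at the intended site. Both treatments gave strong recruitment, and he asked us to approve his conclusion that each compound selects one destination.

Measure ABI at the PYR^Mandi site before and after ABA-AM, then reduce the dose until that recruitment is tolerable. Strong signal at the intended site cannot establish exclusivity. The engineered receptor still responds weakly to its ancestral ligand at 5 µM, despite competition from PYL. Check the reverse pairing too, although mandipropamid should produce nothing detectable at PYL. Try 200 nM ABA-AM, expecting less than roughly 10% stray binding and intended recruitment within ten minutes. Because this guidance comes from one cell line, verify both sites at the chosen dose.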